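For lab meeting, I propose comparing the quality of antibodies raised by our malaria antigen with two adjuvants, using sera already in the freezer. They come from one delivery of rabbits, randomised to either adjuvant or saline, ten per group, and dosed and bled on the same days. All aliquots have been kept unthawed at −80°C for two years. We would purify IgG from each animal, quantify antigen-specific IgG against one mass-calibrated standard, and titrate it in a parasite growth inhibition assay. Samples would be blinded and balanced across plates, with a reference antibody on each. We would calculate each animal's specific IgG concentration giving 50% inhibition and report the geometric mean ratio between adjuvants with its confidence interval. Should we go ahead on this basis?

The question is whether anything besides antibody quality could move your ratio. Delivery, schedule and storage are shared, and randomisation, blinding and plate balancing cover the animals and the assay. That leaves whatever the adjuvants themselves bring along.

The most obvious is antibody quantity, since a stronger adjuvant could give more inhibition simply by raising more IgG. Expressing each titration against specific IgG removes that. It does mean that a weak responder contributes more irrelevant IgG at the same specific concentration, which would matter if that IgG affected the parasites. On the limited experimental evidence available, purified IgG from malaria-naive rabbits has little effect at usual working concentrations, and your saline animals give you a check on that background. Very weak responders might never reach 50% inhibition, but nothing here suggests that, and the titrations would show it plainly.

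Adjuvants could also change complement or inflammatory proteins in serum, but purification largely leaves those behind. A shift in subclass could bias purification or detection in mice. Rabbits, however, are known to have a single IgG subclass, so that concern falls away.

The subtler possibility is that avidity affects the measurement of specific IgG. If you use an ELISA, tighter binders can read as more antibody against a common standard, which could understate their potency per microgram. That makes the concentrations standard-equivalent values, as is usual for this measurement, and I see no particular reason to expect serious distortion in these immunised animals. Differences in epitope targeting or avidity that change inhibition are part of the quality you want to measure.

Finally, two years at −80°C without thawing should leave IgG intact, and both groups have aged equally. Ten animals per group may not resolve a small difference, but the rabbit is the right unit of analysis, and your confidence interval will show what you can exclude.

I am fairly confident that the design answers your question about functional potency per unit of specific IgG. Go ahead as proposed.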